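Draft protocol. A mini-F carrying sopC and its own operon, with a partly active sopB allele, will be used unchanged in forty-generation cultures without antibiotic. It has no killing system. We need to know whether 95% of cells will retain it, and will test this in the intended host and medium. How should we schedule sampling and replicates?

Comments. Death of plasmid-free cells can inflate retention, but there is no killing system here.

A weakened protein is being assessed through an outcome that may need little of its activity. Indeed, partition genes beside their centromere can give near-normal stability despite substantial defects. That misleads only when stability is taken as evidence of an intact protein. You want the retention of this very construct, and any tolerance in the test will also apply in use.

1. Start four cultures from separate colonies under selection.
2. Remove the antibiotic and plate at zero, twenty and forty generations.
3. Score about 300 colonies per sample, and compare final retention and its confidence interval with 95%.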